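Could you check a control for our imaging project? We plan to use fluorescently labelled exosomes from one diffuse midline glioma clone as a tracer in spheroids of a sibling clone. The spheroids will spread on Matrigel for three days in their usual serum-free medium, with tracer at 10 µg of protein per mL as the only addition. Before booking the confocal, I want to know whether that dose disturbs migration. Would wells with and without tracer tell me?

Yes, that is the right comparison. Give one set of spheroids the labelled preparation at your intended dose and schedule, and give a matched set the same volume of its buffer. Keep the medium and Matrigel as they will be for imaging. Photograph both sets daily for three days, divide each spheroid's migrated area by its starting area, and compare the groups across independent repeats.

More would be needed if you wanted to call the exosomes inactive. In these gliomas, sibling exosomes can leave untreated migration detectably unchanged while partly restoring migration slowed by GW4869, an inhibitor of exosome release. A claim of inactivity therefore calls for testing with and without a non-toxic dose of that drug.

Your spheroids, however, will receive nothing except the tracer. Simple addition tests exactly the condition you will use, and activity in inhibited cells has no bearing on it. Run your two groups, and if any difference is too small to matter for your imaging, book the confocal.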